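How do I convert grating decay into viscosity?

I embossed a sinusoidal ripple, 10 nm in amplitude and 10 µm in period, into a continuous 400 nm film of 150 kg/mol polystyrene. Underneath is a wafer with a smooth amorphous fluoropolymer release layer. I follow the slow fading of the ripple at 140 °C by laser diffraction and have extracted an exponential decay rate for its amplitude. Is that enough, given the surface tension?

You also need the slip length b, because your ripple relaxes by the same capillary flow as a levelling step. For a shallow ripple with wavenumber q = 2π/period, the amplitude decays at the rate

Γ = (γh³q⁴/3η)(1 + 3b/h),

where γ is surface tension, h is thickness and η is viscosity.

It is tempting to drop the second bracket, since slow flow suppresses slip far below dewetting values. However, polystyrene above roughly 100 kg/mol retains a plateau of 300–350 nm on your coating. Its size follows from monomer size times monomers between entanglements: b* = aNe/n = 0.3 nm × 517/0.45, where n is a fitted adsorption parameter. A few tens of nanometres is right only near 10 kg/mol. Taking b ≈ 320 nm makes your bracket about 3.4, so omitting it leaves η more than threefold too low.

Since b is comparable to h, treat this as approximate. Heat an identical grating on bare silicon alongside yours, obtain η from it with b = 0, and calculate b = (h/3)(Γ_coated/Γ_silicon − 1). A second thickness should return the same b.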